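Anyone using Cas13 to silence cytoplasmic RNA might assume that an export signal on the enzyme is enough. But its guide RNAs, expressed from the usual U6 promoter, are mostly left behind in the nucleus. Effective guide sequences can then be rejected as duds.

Similarly, a targeting peptide is not enough to bring one fluorescent NADPH sensor into mitochondria. With a long linker between its domains it remains cytosolic, while with a short one it arrives. The cause is unknown, but in both examples an address is taken as proof of delivery.

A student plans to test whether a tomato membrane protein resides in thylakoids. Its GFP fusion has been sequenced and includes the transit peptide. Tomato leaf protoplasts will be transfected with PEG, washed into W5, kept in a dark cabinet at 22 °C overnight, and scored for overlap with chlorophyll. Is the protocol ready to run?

The plan verifies the label and takes transport for granted. Whenever transport falters, a temporary stop can pass for a final location.

| Cargo | Destination | Where it may wait |
|---|---|---|
| Guide RNA | Cytoplasm | Nucleus |
| Sensor | Mitochondrion | Cytosol |
| Tomato fusion | Thylakoid | Stroma |

The student therefore risks a false "no". The first two problems are solved by changing the construct, but this one may depend on how the cells are kept.

Darkness allows the Arabidopsis thylakoid protein SCY1 into chloroplasts yet leaves it stromal, and light gets it to the thylakoids. Tomato may or may not follow suit, so amend the protocol before running it:

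- Time the donors' 12-hour day to cover the incubation.
- Put half the cells under growth lights, keeping half dark to examine import separately.
- Include stromal and envelope markers, and score about 16 cells per condition.
- If light brings the fusion, but not the stromal marker, onto chlorophyll, report the illuminated result. If the plates agree, use either.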